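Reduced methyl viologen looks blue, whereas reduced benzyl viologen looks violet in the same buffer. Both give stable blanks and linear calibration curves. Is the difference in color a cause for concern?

No, those are the normal colors. The methyl viologen radical is blue, while the benzyl viologen radical looks violet because its spectrum differs slightly and it more readily forms dimers, which absorb at shorter wavelengths. Your stable blanks and linear calibrations indicate that both are behaving well over your working range, so carry on.

A few points matter if you use both dyes in the same study:

1. Use a separate calibration for each. Methyl viologen is usually read at about 600 nm and benzyl viologen at 555 to 600 nm, and their extinction coefficients differ even at the same wavelength.

2. Stay within the range you calibrated. Dimerization increases with radical concentration and depends on temperature and salt, so recheck the curve if you change conditions. If a reaction quickly runs beyond that range, use less sample.

3. Expect different rates in enzyme assays. The midpoint potentials are about −450 mV for methyl viologen and −360 mV for benzyl viologen. Benzyl viologen is therefore usually the better electron acceptor, while reduced methyl viologen is the stronger donor. Compare samples using the same dye, and report its concentration along with the pH and temperature.

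4. Count one electron per radical for either dye. For a two-electron reaction such as hydrogen oxidation, divide the rate of viologen reduction by two to get the rate of substrate consumption.

If you make standards with dithionite, prepare it fresh in anaerobic buffer and avoid a large excess. Particularly at alkaline pH, it can reduce benzyl viologen beyond the radical to a poorly soluble, weakly colored form, making the standards read low.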